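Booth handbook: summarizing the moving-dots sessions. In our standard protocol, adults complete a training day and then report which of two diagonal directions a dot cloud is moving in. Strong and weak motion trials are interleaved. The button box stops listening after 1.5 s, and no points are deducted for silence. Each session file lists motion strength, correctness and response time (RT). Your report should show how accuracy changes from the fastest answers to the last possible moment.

1. Count unanswered trials per person and strength. Expect very few, because trained participants seem to lower their standard of evidence as time passes, even with no points at stake.
2. Fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0) to individual trials, grid-searching a for minimum squared error. Keep b1 ≥ 0 so that it absorbs premature guesses.
3. Report the value at 1.5 s with a group confidence interval, because a final bin is inflated by earlier answers. Expect roughly 50%, even for strong motion. Truncated fixed-bound predictions can run about 20 points higher.
4. Read the decline, endpoint and omissions together. Variable drift also lowers accuracy, but approaches chance only by producing many omissions.
5. Compare fixed and collapsing bounds, allowing drift variability in each. Inspect predicted omissions and late accuracy, because BIC barely notices the tail.
6. Confirm that the RT tail is smooth and that the regression stays above chance on fixed-bound simulations. The endpoint is partly extrapolated, and other groups' results vary.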